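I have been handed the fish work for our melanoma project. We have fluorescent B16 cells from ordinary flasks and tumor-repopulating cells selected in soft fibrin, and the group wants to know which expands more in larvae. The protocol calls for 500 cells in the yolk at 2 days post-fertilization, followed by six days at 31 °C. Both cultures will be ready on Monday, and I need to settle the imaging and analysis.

If I only photograph the last day, I may be comparing leftovers. Ordinary B16 can gain roughly 70% in three days, and fibrin-selected cells can reach about two and a half times their starting burden, yet both can plunge when the fish are 5 to 6 days old. A slope fitted through all that would hide the expansion I want.

I cannot count on a peak, though. Other labs see flat or declining yolk grafts, even with cells that grow elsewhere. I will check by piloting both cultures in yolk and perivitelline space at 31 °C, imaging every day and logging age alongside days since injection.

My burden measure, B, will be area times mean intensity over all foci, checked against known cell numbers. If the pilot peaks, I will lock that day and calculate B(peak)/B(0) for expansion and B(final)/B(peak) for persistence. If it does not, B(final)/B(0) will serve.

Should burden fall, I will run a tolerated dose of dexamethasone against vehicle. Prevention would point toward rejection, although the drug acts too broadly to settle the mechanism.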